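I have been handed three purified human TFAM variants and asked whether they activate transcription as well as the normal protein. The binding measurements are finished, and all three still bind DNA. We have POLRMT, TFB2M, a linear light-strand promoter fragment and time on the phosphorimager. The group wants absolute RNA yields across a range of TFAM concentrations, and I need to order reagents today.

An end-labeled primer will give me one label per transcript, so the main decision is which one to buy. With three identical bases at the start, my instinct is to cover +2 to +4 and gain an anchor. But that trimer primes poorly. It is also the dead end that a dinucleotide makes by adding +4 too soon, and the dinucleotide slips besides. I could lose a weak variant's signal altogether.

I'll order the +1 to +3 RNA trimer and label its 5′ phosphate. Homopolymer or not, it extends cleanly. I have no firm number for its advantage, so I'll check it myself. The repeated nucleotide alone shouldn't produce a ladder, +4 alone should add one base, and all four NTPs should give the correct run-off.

Then I'll use 100 nM template, 1 µM each of POLRMT and TFB2M, and enough primer to reach a plateau. Each variant gets a full titration, since excess TFAM inhibits. From linear-phase samples, with free primer still on the gel, I'll calculate yield as total primer concentration × run-off counts ÷ lane counts.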